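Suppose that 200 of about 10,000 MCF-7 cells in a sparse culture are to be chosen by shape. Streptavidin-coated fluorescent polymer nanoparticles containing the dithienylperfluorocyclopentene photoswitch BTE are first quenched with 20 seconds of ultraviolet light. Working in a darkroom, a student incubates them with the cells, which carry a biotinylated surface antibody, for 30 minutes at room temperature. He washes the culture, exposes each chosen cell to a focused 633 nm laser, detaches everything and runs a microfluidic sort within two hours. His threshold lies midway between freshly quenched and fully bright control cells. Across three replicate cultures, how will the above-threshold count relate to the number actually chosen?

We have 9,800 unchosen cells, so just 2% crossing the threshold would double our count. What separates them from the freshly quenched control? Mainly, they have waited up to about three hours. If closed BTE reopened thermally, they would brighten, and that error would not cancel. But they would need to regain half the full signal range, and this class of switch is stable in the dark for months or longer at room temperature. We can dismiss that drift.

They also see light during selection and sorting. However, ring opening is inefficient, so dim viewing and a fleeting pass through the sorter deliver little of the required dose. Sparse plating keeps neighbours outside the focused beam.

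Could chosen cells fall short of the bright control? Detachment might strip some label, but we would have to lose roughly half the signal to miss a typical cell. That is unlikely with gentle harvesting, and detaching the controls the same way cancels the average loss.

We should therefore expect the above-threshold count to track the number chosen in all three cultures: close to 200, probably somewhat fewer through handling losses and occasional weak labelling, with very few unchosen cells included.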